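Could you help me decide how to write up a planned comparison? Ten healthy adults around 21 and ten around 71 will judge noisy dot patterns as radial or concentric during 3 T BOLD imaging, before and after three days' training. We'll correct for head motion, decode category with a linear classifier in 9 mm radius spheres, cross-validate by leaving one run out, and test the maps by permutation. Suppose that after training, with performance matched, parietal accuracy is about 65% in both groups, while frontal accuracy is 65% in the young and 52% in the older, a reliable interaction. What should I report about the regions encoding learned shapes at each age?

Let's first convert accuracy into signal. For two balanced classes, 65% corresponds to a d′ of about 0.77 and 52% to about 0.10, so we need to explain a seven- or eightfold loss of frontal discriminability.

Could ageing vessels do that? Reactivity can decline unevenly, so matched parietal decoding does not fully control for frontal sensitivity. But suppose, roughly, that healthy ageing costs frontal cortex an extra 20–30% of its response amplitude. We would then expect about 60–62% accuracy, or 57–60% if the weaker signal also impairs classifier training. Reaching 52% would take a loss of roughly two thirds or more, while parietal sensitivity stayed intact. Vessels could widen the gap, but are unlikely to create all of it.

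Atrophy and residual motion could also cost sensitivity, although a 9 mm sphere still spans about 3 ml, and these would need a similarly severe, selective frontal effect.

We can report that, after training and at matched performance, shape category was decodable from parietal cortex at both ages, while frontal decoding was reliably weaker in older adults. The likeliest reading is a reduced frontal contribution with age. We should note that vascular reactivity was unmeasured, avoid treating 52% as proof of absent coding, and attribute to learning only what increased from the pre-training scan.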